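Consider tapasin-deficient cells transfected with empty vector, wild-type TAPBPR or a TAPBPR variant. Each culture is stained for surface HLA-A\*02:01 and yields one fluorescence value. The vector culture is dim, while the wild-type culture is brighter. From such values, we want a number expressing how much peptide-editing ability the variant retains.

The standard calculation compares full-length proteins and credits all added fluorescence to editing, although two activities can plausibly supply it.

1. As a rough model, write F = B + C + E. Here B is the vector baseline, C reflects chaperoning of nascent MHC-I, and E reflects engagement of folded MHC-I, which editing requires.
2. Define R = (F_variant − B)/(F_wild − B). It follows that R = (C_variant + E_variant)/(C_wild + E_wild).
3. The TN6 mutant lacks binding to folded molecules, making its E negligible. Nevertheless, it rescues strongly with its native transmembrane domain and tail. We infer that C alone can keep R high.
4. We therefore need a construct with little C. Mounting the luminal domain on the HLA-G transmembrane domain allows it to reach the surface. Wild type still rescues, whereas TN6 does not.
5. For this construct, R approximates E_variant/E_wild, giving a proxy for editing.

The model is inferred from overexpression in one cell line. Test it by running TN6 with both anchors and requiring R near zero for the fusion. Measure total and surface TAPBPR too, and verify exchange with purified ectodomains.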